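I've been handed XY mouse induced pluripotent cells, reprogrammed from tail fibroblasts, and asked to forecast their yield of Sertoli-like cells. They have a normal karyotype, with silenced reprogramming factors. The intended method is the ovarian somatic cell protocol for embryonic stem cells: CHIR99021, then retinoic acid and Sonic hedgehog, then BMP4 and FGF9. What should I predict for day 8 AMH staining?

Loss of the Y chromosome would be most people's first fear, but the karyotype answers that. I'm less comfortable with assuming that each stage's signal ends when its medium comes off. An early cue may persist and decide a later fork. Embryonic stem cells become ovarian under this method even when XY, and lasting WNT activation from CHIR99021 is a possible reason. I suspect my cells will also show little AMH, which could be misread as poor reprogramming.

So I'll forecast a low yield as written, and propose the change that redirects embryonic stem cells. That is 20 μM IWR1 from day 4, with no alteration to the 20 ng/mL BMP4 or 2 ng/mL FGF9, ideally in 10% KnockOut Serum Replacement. Inhibiting WNT is enough there, without touching BMP. To settle it for this line, I'll stain treated and untreated aggregates on day 8, expecting AMH mainly in the former and FOXL2 in the latter.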